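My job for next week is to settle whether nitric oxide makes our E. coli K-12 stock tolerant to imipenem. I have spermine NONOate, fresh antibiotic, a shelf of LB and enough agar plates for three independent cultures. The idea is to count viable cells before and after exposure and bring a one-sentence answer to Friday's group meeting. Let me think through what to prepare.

The most important thing to prepare is a second medium. An NO dose that barely protects against imipenem in rich broth lets most cells survive in minimal glucose medium. That is established for one strain each of E. coli and Salmonella, so I should check for it in our stock before saying no.

Killing likely depends on the proton motive force, which cells in broth maintain better under NO. Alternatively, NO may stop growth more fully in minimal medium. My plan is the same either way.

1. I'll grow cells in LB with 4% glycerol and in E salts with 0.4% glucose.
2. At an OD600 of 0.6, I'll dilute each about 50-fold into its own medium. I want log-phase cells so that imipenem kills well.
3. Each medium gets four arms: untreated, 750 µM spermine NONOate, 12.5 µg/ml imipenem, and both.
4. In LB, I'll also run the uncoupler CCCP at 50 µM, with and without imipenem, as my positive control for protection.
5. I'll plate at the start and at 2.5 hours, and divide final by starting counts. Within each medium, I'll compare the fractions surviving imipenem with and without donor.

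If imipenem doesn't kill or CCCP doesn't protect, I'll troubleshoot the assay. If donor alone kills, I'll lower its dose. If only CCCP protects, I'll verify NO delivery before accepting a negative.

Good protection in both media would let us carry on in LB. Much stronger protection in minimal medium would mean medium-dependent tolerance, although it wouldn't identify the mechanism or ingredient responsible, or show that NO exposure was equal.

I'll make the E salts on Monday, and Friday's sentence will say which result belongs to which medium.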